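**Background.** "No product, so no enzyme" is a tempting verdict when young brain organoids are fed the thyroid hormone T4 and release no T3. Yet homogenised organoids perform the conversion. Intact cells possibly hold on to T3 or break it down. Sampling the medium tests production and escape together, and any such double test can fail while its first half succeeds.

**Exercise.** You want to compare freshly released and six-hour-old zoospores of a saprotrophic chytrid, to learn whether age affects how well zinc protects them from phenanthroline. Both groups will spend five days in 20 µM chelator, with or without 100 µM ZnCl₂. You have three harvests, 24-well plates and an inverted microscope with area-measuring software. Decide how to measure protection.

**Solution.** Area is another double test, since a spore must both live and enlarge. Living matches the making of T3, and enlarging matches its escape into the medium. With enlargement blocked, protection could read as zero at both ages, and a real age difference would vanish. The organoid remedy does not transfer, because grinding up spores would not show which could recover. They must be left whole and given the chance.

Zinc can keep zoospores alive under phenanthroline without restoring growth, so the measurement needs a recovery phase. For each age, prepare duplicate combined, chelator-only, zinc-only and solvent wells. Image on day five. Replace the liquid throughout with 1 mL of medium free of chelator and added metal, checking that neither age group is washed away. Image on day nine with unchanged settings. For each age and day, subtract the area fraction of the identically handled chelator-only wells from that of the combined wells, and compare these differences between ages.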